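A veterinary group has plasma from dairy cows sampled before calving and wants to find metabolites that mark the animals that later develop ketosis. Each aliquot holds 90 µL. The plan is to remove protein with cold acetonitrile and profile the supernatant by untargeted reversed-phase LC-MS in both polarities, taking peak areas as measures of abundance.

A hasty analysis would attribute weak, scattered peaks to the cows, when extraction may be partly responsible.

Peak area is roughly concentration × recovery × instrument response. Hydrophobic metabolites ride on carrier proteins, so precipitation probably drags a variable share into the pellet, lowering recovery and adding noise. This mechanism is unproven, but it implies that release must precede pelleting. Acidifying the finished extract indeed restores nothing.

Formic acid supplies the likely release. The benefit appears at about 1% by volume, and lower doses fall short. Adding volume a of an S% stock to plasma volume V requires Sa/(V + a) = 1, so **a = V/(S − 1)**.

Therefore, mix 10 µL of 10% aqueous formic acid into 90 µL of plasma, holding briefly and uniformly on ice. Then vortex with 400 µL of cold acetonitrile, chill, centrifuge and collect the supernatant.

Expect higher signals in both polarities and better precision mainly in positive mode. Evidence is limited, so first compare five or more pooled bovine replicates each way for intensity, variation and priority analytes.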